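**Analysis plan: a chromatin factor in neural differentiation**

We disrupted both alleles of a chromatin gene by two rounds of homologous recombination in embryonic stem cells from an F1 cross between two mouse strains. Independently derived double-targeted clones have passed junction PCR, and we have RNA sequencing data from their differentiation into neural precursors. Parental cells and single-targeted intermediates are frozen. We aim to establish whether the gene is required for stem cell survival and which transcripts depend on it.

Compare every clone's genome with its immediate parent for loss of heterozygosity (LOH) before interpreting survival or expression. Targeting, or selection for cells that tolerate the disruption, could repeatedly make one mouse strain's haplotype homozygous. Junction PCR would miss this, and strain differences in expression would then pass for effects of the gene.

1. We will sequence the parental cells, intermediates, all nulls, and clones targeted at another locus by the same protocol.
2. At parental heterozygous sites, we will plot alternate reads / total reads, calling LOH where consecutive sites approach 0 or 1. The target's flanks will be inspected site by site.
3. We will distinguish copy-neutral tracts from losses using 2 × depth per 500-base window / median nuclear depth.
4. Similar LOH rates in controls will implicate the protocol. A haplotype fixed only in nulls will suggest selection without proving it.

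Nulls with intact heterozygosity and no other suspect changes will support dispensability in our culture conditions. If all carry extensive LOH, we will report essentiality as unresolved and compare each null's expression with its own add-back, limiting conclusions to that background.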